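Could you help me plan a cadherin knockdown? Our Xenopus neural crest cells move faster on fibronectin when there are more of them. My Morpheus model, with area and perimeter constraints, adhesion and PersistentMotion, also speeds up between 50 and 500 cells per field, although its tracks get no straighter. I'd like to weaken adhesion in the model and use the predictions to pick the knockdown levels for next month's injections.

Hold the adhesion sweep until you know that your model cells stay in one piece. Propulsion can scatter their pixels through neighbours, and extra speed without straighter tracks makes me suspect this. You could end up choosing knockdown levels from an artefact.

Inspect crowded runs coloured by cell and count the pieces per cell, allowing for wraparound edges. Next, add only ConnectivityConstraint and rerun from 50 to 500 cells, checking that isolated cells still move properly. If the speed-up survives, sweep adhesion with the constraint on. If it vanishes or reverses, revise the model first.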